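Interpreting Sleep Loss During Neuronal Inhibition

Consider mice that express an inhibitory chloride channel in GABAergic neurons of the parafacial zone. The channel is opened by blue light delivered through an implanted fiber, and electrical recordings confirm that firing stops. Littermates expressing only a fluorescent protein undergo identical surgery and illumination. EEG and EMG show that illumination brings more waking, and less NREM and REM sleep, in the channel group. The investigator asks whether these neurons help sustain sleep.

The answer depends partly on what opens the channel. With ivermectin-gated GluCl, an intraperitoneal dose of 10 mg/kg can produce this pattern without any silencing. Limited evidence places the usable dose near 5 mg/kg, with 2.5 mg/kg too weak, so that technique requires dose checks in mice lacking functional channels.

Here the trigger is light, and the littermates already account for illumination. The standard analysis therefore applies. Calculate each animal's change in state durations between illuminated and matched unilluminated periods, then compare groups. Greater sleep loss in channel-expressing mice supports a sleep-sustaining role.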